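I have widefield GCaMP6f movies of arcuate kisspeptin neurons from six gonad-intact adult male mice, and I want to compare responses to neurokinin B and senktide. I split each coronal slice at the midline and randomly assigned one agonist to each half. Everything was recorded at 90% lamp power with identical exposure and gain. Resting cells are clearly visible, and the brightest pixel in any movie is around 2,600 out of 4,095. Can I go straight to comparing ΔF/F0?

Go ahead with the standard ΔF/F0 comparison, and keep those settings for any remaining recordings. A shared light level can become troublesome when the design includes both intact and gonadectomized animals. Removing the gonads can make these neurons severalfold brighter at rest, so strong illumination that suits intact slices may clip stimulated responses in the others. Here, every mouse has its testes, and both agonists were tested on halves of the same slices. Hormonal state cannot separate your groups, and your highest pixel is comfortably below the ceiling.

Correct any movement, outline the cells and subtract local background. Define F0 as the mean of quiet frames before the agonist, then compute (F − F0)/F0. Identify responders using the same multiple of each cell's baseline noise, and extract peak amplitude and area over a predefined period.

Summarize each agonist within each mouse and analyze the six pairs, or fit a mixed model that includes animal, slice and slice half. You can read the result as a comparison of calcium responses at the concentrations you applied.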